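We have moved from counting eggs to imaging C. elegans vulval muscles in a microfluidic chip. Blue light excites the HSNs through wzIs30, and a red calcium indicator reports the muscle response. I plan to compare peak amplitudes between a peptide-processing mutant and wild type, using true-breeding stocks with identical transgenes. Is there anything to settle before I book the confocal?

Image worms heterozygous for wzIs30, and check their HSN anatomy in both genotypes. This insertion makes the HSNs develop abnormally in a fraction of homozygotes, whereas heterozygotes have normal-looking neurons that respond readily to light. A muscle receiving poor innervation could give a small calcium peak however well peptides are processed, so changing the readout does not remove the problem. Nor do identical transgenes, because the mutant may tolerate two copies less well than wild type does.

You need each background with and without wzIs30, with the indicator and all other markers matched. Within each background, cross homozygous wzIs30 males to hermaphrodites without it. Select late L4 daughters with YFP in their neurons, which rules out self progeny, and feed them retinal for a day. Leave some without retinal as controls. Set up new matings for every session.

After recording, take a YFP stack covering the somata, axons and vulval synapses. The damage has only been described qualitatively, so score it yourself. Persistent defects in the mutant would prevent a purely signaling interpretation.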